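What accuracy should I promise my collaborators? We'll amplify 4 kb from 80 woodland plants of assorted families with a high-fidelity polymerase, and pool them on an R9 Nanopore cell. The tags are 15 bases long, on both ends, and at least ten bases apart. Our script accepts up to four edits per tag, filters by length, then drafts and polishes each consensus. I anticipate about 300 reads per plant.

Copying errors during PCR come to mind first, but your enzyme should make their contribution negligible.

Any forecast from depth, however, assumes that the repeated observations are all of one thing. When garbled identifiers are matched liberally, that assumption weakens, and adding observations also adds strangers.

Some of your 300 reads will therefore be likely to come from other plants. Although that depth suggests about 0.2% error, be prepared for an average nearer 2%, probably owing to this mixture. The estimate rests on few species and one pipeline, but you risk promising ten times the accuracy you deliver.

Change the script to two edits, with both tags required, because their separation and your polishing won't make four safe. You may keep only about a third of the reads, so sequence enough that 100 or more per plant remain, and regard 30 as the least you can use. Then downsample a few rich samples repeatedly and compare them with independent references. Promise about 0.2% only if the error settles there by your planned depth.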